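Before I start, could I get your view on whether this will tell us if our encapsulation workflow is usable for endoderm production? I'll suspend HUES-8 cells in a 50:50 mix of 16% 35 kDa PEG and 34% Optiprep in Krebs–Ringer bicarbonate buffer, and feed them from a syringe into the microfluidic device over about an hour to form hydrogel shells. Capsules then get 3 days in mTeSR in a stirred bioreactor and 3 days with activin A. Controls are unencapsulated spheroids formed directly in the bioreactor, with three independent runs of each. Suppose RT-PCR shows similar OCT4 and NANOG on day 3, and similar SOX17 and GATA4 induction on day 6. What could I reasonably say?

Let's draw the two routes side by side. One goes through PEG and Optiprep, an hour in a syringe, the device and life inside a shell, while the other goes straight into the bioreactor. Could that hour alter gene expression by itself? It could cause a brief stress response, but after mixing we have 8% PEG and 17% Optiprep in a physiological buffer. PEG this large adds modest osmotic pressure, and Optiprep is designed for handling live cells. Any disturbance would have to persist through three days in mTeSR to reach our first measurement, which seems unlikely.

More importantly, that exposure is part of the workflow we are testing. If the arms differed, we couldn't say whether the syringe or the shell was responsible. But we are supposing they agree, and for that to mislead us, harm from the syringe would have to be offset by a benefit from the capsule at both time points. Even then, the workflow as a whole would have worked, so we don't need a syringe-only control for this question.

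Next, let's ask what RT-PCR sees. It averages over the cells that survive, so we could lose some during encapsulation and still get matching expression. That limits what we say about yield and purity, but it doesn't undermine the finding that the recovered cells respond to activin. Strong SOX17 and GATA4 induction would also show that enough activin gets through the shell.

So we could reasonably say that the workflow is usable: encapsulated HUES-8 cells retain pluripotency marker expression and induce endoderm markers comparably to unencapsulated spheroids across three runs. We should go ahead as planned. If we later want to quote production efficiency, we can add viable cells recovered per input cell and the SOX17/FOXA2-positive fraction.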